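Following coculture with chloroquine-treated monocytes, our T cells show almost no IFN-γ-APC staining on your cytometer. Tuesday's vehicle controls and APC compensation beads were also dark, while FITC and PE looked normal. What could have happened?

The likeliest cause is a fault with the red laser or its detection path. Dark compensation beads cannot be explained by chloroquine or the coculture, and FITC and PE are excited by other lasers. The red laser may have been off, failing or mistimed, or the APC voltage or filter may have been changed.

The other real possibility is the antibody, if you stained the beads and cells from the same vial or mix. It could have been omitted, frozen or damaged by light. Also check that the beads capture its host species.

To separate these, run the instrument's fluorescent QC beads. If the red channels fail, check that the laser is enabled and the APC filter (usually about 660/20) is in place, then prime out any bubbles and repeat QC to check the laser delay. Continued failure needs the facility manager or an engineer. If QC passes, compare Tuesday's APC voltage with a successful run, then stain fresh compensation beads with your antibody and a known good APC conjugate. If only yours is dark, replace it. If both are bright, suspect Tuesday's mix or a temporary fault.

Keep any remaining fixed cells at 4°C in the dark. They can usually be rerun on another cytometer within a few days, or restained in permeabilisation buffer, which may save the experiment.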